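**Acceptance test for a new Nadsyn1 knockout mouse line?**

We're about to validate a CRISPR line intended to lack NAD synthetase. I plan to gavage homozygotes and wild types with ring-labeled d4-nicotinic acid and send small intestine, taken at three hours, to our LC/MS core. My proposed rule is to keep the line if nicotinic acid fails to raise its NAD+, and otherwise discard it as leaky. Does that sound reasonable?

That rule could make you discard a good line. In intestine that truly lacks the synthetase, this treatment raises unlabeled NAD+, and the total nearly reaches that of dosed wild types. If the core reports only label, you could make a different mistake and describe the line as unresponsive.

Add saline-gavaged mice of both genotypes. Ask the core for calibrated NAD+ amounts per mg of tissue at every mass from M+0 to M+4, corrected for natural abundance. Then work out three differences between dosed and saline means within each genotype, each with a confidence interval: labeled (M+3 plus M+4), unlabeled (M+0) and total.

Expect a mainly labeled gain in wild types. In a real knockout, expect the unlabeled difference to account for most of the total difference. A mainly labeled gain in your homozygotes would be the reason to investigate residual activity.

Confirm the disruption directly by sequencing and a protein or enzyme assay. If the enzyme is gone and the added NAD+ is mostly unlabeled, keep the line.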